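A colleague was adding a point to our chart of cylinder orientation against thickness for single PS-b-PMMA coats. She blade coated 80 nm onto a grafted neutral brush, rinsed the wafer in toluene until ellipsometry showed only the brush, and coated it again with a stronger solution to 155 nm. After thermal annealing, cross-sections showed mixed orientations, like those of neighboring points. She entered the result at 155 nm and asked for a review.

The rinse between the coats took the wafer back to its brush. Although the blade crossed this substrate twice, all the block copolymer that reached the hot plate came from the second pass.

Coating history matters when an earlier layer remains under a later one. The two can then apparently form domains separately before their boundary heals, leaving an orientation that survives a long anneal. For such a sample, a reviewer would ask how each thin layer orders and how the layers connect, and would keep it off a chart of single coats.

Here, ellipsometry showed that the earlier layer was gone, so there was no buried boundary between coats. A grafted brush is bound to the wafer and ordinarily withstands a toluene rinse. The sample is therefore a normal 155 nm film on a neutral surface, and its proper comparison is with single coats of similar thickness. Her cross-sections also cover the interior, which a top view would have missed. The entry should stand as she recorded it, with no additional layering controls.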